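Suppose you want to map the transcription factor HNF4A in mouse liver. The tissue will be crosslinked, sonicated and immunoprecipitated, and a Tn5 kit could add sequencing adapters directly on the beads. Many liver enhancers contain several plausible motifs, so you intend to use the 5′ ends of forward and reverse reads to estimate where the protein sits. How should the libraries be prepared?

Libraries for locating a site should be made by adapter ligation. Sonication breaks DNA on either side of the bound protein, and ligation preserves those breaks, leaving forward 5′ ends to the left and reverse ends to the right. In crosslinked, sonicated yeast chromatin, on-bead tagmentation puts many ends on the wrong side and worsens resolution. This is known for a few sequence-specific factors, chiefly Ume6. Whether liver behaves similarly is unsettled.

Sonicate to 100–500 bp, immunoprecipitate and ligate. Plot each strand around strong, isolated motifs in 200 bp and 2 kb windows, since the narrow view hides broad flanking signal. Shift each strand inward by half the distance between the strand peaks and take the summit.

To assess the kit, divide duplicate ChIPs between both preparations, matching size selection and depth, and compare background-subtracted fractions of wrong-side ends. Similarly low fractions justify using it to locate sites, although they do not exclude sequence bias. Without that evidence, ligate, and choose ChIP-exo 5.0 when motifs must be distinguished at near-base resolution.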